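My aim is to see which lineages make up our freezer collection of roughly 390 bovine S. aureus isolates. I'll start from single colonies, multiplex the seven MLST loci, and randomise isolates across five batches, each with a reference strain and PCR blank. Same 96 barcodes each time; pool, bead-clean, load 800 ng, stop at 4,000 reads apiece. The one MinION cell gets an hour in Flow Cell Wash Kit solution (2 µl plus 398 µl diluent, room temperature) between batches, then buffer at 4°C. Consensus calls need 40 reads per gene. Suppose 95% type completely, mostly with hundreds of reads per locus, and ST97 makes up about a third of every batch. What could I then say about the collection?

You could say that ST97 is a major lineage in the collection, accounting for about a third of the roughly 370 fully typed isolates, or around 120 to 125. The other complete profiles would give you the remaining sequence types, which you can tabulate and group into clonal complexes. The twenty or so incomplete isolates cannot shift the picture much: whether none or all were ST97, its overall share would lie between about 32% and 37%.

Because the barcodes are reused, it is natural to ask whether DNA left in the flow cell could carry ST97 calls from one batch into the next. To replace an allele in a consensus, however, old reads would have to rival or outnumber those from the new isolate. The wash contains a nuclease, and an hour of digestion should leave very little readable library to compete with a fresh 800 ng load. At 4,000 reads per isolate, each locus averages about 570 reads. Even allowing a generous, rough figure of 1% carryover, that means about six old reads among hundreds of new ones. If a locus failed to amplify, those few reads would fall well short of the 40 required, leaving it uncalled. Carryover is therefore too small to change the lineage distribution.

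The first batch also has no previous batch to inherit reads from, yet shows the same ST97 share as the later ones. Similar proportions are what randomisation should produce, and ST97 is a well-known cattle-associated type. The reference strain and blank provide the routine checks on allele calling and PCR contamination in each run.

Report the counts as the composition of this freezer collection: 95% of isolates were fully typed by seven-locus MLST, and about one in three of those was ST97.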